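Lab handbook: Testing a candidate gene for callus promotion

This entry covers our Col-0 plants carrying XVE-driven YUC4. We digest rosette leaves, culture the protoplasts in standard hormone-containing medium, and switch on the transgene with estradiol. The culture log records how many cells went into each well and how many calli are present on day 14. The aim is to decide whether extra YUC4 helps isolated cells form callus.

1. Plate Col-0 and the line at equal density. Background YUC4 expression may already increase callus, so the line cannot supply its own baseline.
2. Give both genotypes untreated, vehicle, and 0.1, 1 and 5 µM estradiol wells, because strong expression can cancel a benefit.
3. Treat separate sets at plating and just before division, usually day 4, since later induction may work better.
4. Compare genotypes within every treatment, including those without estradiol. This matters most, because comparing induced with vehicle wells conceals any gain from leakage.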